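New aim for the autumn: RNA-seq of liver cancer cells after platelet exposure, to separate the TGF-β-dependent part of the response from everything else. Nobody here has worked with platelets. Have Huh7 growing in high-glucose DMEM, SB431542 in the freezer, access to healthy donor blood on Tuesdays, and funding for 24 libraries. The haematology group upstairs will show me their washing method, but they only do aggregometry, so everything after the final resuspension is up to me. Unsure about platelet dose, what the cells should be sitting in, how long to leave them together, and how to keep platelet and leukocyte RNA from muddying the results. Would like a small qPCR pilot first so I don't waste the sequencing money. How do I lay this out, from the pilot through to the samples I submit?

I'd run buffer or platelets, each with DMSO or SB431542, for 24 hours, treating each donor as a replicate.

1. Seed Huh7 in 12-well plates to reach 60% confluence. On Monday night, switch to DMEM with 0.5% FBS to lower background TGF-β.
2. Count the platelets, keep them at room temperature and use them within two hours. Take only the upper two-thirds of the platelet-rich plasma, and check leukocytes by CD45 flow, as each carries roughly a thousand platelets' worth of RNA.
3. Add 10 µM SB431542 an hour before platelets, matching DMSO and buffer volumes.
4. Pilot two donors at 10⁷, 5 × 10⁷ and 1.5 × 10⁸ platelets/mL for 6 and 24 hours, including inhibitor and 2 ng/mL TGF-β1 controls.
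5. DMEM's calcium may blunt induction by activating platelets prematurely, so at one platelet dose also try 1, 1.5, 2 and 2.5 mM EGTA, added just before the platelets. Above 3 mM you can lose the response. Adopt it, in every arm, only if it helps Huh7 without changing baseline expression, the TGF-β1 response or attachment.
6. Wash three times before lysis. Measure SERPINE1, SMAD7 and (at 24 hours) VIM for response, PPBP for platelets and PTPRC for leukocytes.
7. Choose the lowest platelet dose giving clear, inhibitor-sensitive induction. If only TGF-β1 works, even with EGTA, try thrombin-activated platelets with a matched thrombin control.
8. Submit four donors with the four conditions plus TGF-β1 (20 libraries), and each donor's platelets alone (four). Aim for DNase-treated RNA with RIN above 8 and 30 million poly(A) reads.

Include donor in the model and use the platelet-by-inhibitor interaction to identify TGF-β dependence. Some platelets always stick, so use their libraries to flag carryover genes.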